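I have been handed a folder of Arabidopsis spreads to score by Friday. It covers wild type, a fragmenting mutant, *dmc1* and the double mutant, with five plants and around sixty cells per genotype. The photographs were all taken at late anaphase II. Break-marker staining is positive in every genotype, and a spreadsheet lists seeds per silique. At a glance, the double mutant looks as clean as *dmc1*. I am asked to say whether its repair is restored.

My first thought is whether a clean-looking cell could fool me. That happens when rescue is judged from univalents in meiosis I, or at metaphase II, because sisters are still attached and probably hold broken pieces in place. Such damage can emerge only after they separate.

These cells are at late anaphase II, however. The sisters have already parted, so that source of concealment is gone. I have no reason to request new spreads or to discount the clean cells, and an ordinary count will answer the question.

I will mark each cell as fragmented or clean, note fragments and bridges, and work out the fragmented proportion for each plant. Uneven groups of whole chromatids are expected without DMC1, so I will not call them broken. Then I will compare the double mutant with both singles, treating plants as replicates, and look over the seed counts.

The staining already shows that breaks form. If the full count confirms my first impression and seed set is near that of *dmc1*, I will report that repair is restored.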